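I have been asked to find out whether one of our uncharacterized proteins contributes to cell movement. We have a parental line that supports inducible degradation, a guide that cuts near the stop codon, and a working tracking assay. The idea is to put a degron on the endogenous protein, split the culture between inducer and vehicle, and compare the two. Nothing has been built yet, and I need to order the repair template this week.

The answer will be a difference between two dishes of tagged cells, so the protein has to work properly in the vehicle dish. That makes the tag my most important decision. A fluorescent degron would be convenient, but the fusion could be partly defective. If movement needs high activity, my control would already behave like a knockdown, and even complete depletion might change nothing.

1. I will order a template that adds only a linker, a minimal degron and HA. I have no need to image this protein live, so it gets no fluorescent protein.

2. I will enrich edited cells with a separately expressed drug marker, then clone and genotype them.

3. I will follow depletion on an anti-HA immunoblot and choose the treatment length from a time course.

4. I will track the parent and the tagged line side by side, each with and without inducer, on the surface I intend to use. I will score the fraction moving, since the cells that still move may do so at normal speed.

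5. Across at least three biological replicates, I will calculate the tagging cost, 1 − V/P, and the depletion effect, 1 − I/V. Here P is the untreated parent, V is the tagged line with vehicle, and I is the tagged line with inducer. I want a cost near zero and a parent that ignores the inducer.

6. If V falls well below P and I resembles V, I cannot call the protein dispensable. I will move or shrink the tag, or use an independent perturbation. An inducer response in some other assay would not clear the line for this one.

The evidence that tag size is to blame is thin, and small tags can do harm too. The parental comparison will tell me whether my own construct is sound.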